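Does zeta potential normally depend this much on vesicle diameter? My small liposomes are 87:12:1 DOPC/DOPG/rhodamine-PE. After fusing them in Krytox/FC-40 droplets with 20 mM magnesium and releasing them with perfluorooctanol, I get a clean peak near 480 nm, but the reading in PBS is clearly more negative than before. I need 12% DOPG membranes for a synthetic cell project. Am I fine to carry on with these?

Your membranes are probably nearer 30% DOPG now. Fusion and release recover DOPC and rhodamine-PE about a third as effectively as DOPG, making the surface more negative.

Get internally standardized LC-MS signals before and after processing. For each lipid, calculate r = after/before, scaled to DOPG. Then mix lipids in proportion to target/r. Provisionally, that means about 4.3% DOPG for you.

This fix is unproven, so try 3%, 4.5% and 6.5%, watch for lower yield, and check the products by LC-MS. Zeta alone cannot settle it, because residual Krytox or magnesium may interfere.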